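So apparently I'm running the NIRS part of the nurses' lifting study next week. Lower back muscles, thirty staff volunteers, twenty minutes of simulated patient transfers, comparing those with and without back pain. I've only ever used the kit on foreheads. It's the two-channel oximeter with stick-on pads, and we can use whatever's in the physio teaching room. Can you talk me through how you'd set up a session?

I'd put one pad on each side over the erector spinae at L3, about 3 cm from the midline and running along the muscle, and compare changes from each person's baseline. Allow an hour each, and pilot on a colleague this week.

The big difference from foreheads is fat. Pads with near and far detectors largely cancel skin pigment, but even a few millimetres of fat can blunt the signal at both. Light samples to roughly half the source-detector spacing, so thick fat flattens the response and could masquerade as a back pain effect. Measure it at each site in everyone, however lean, with imaging ultrasound if the physio room has it, or halve a skinfold calliper reading. Flag anyone approaching that depth, plot each person's saturation change against thickness, and include thickness in the group comparison.

Find L4 roughly level with the iliac crests and go up one level. Clean and dry the skin, then apply the pads with the person leaning slightly forward so bending doesn't peel them off. Cover with dark fabric and stretchy tape, tape a slack loop in each cable, and keep waistbands clear. You'll need sixty pads plus spares if they're single use. Choose the fastest logging rate, and check cable reach and data export.

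Record three to five minutes of quiet standing, then a few unloaded bends to show what posture alone does. Run the transfers with a fixed load, bed height and pace, perhaps one a minute, marking each. Include 15 seconds of standing still after each transfer, since those windows will be your cleanest data. Finish with five minutes of recovery in the baseline posture. Collect pain and effort scores every five minutes, and agree a stopping rule for rising pain.

Choose the main outcome beforehand, such as saturation change over the last five minutes, averaged across sides. If movement ruins the pilot traces, use a 30-second standardised forward lean before and after the task instead. A prone trunk hold on a plinth gives a stronger response, but use it only if your ethics approval covers it and those with pain can tolerate it.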